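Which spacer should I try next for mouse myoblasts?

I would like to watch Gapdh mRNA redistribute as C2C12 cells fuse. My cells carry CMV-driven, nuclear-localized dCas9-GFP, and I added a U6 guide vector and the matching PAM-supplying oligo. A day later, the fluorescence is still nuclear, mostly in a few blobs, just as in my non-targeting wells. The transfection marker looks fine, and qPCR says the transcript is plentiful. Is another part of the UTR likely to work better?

Keep your spacer for now and make more of the guide. Those blobs are probably nucleoli, where unloaded dCas9 gathers. If CMV is producing more protein than one U6 promoter can supply with guide, a new spacer will meet the same shortage.

Put six copies of the whole unit (U6, spacer, scaffold and Pol III terminator) on one vector, retaining your marker. Join them by Gibson assembly through unique linkers, grow the plasmid in recombination-deficient bacteria, and check that every repeat survived. If you can, also move dCas9 under Tet-On control, using just enough doxycycline to see nuclei while guide-free cytoplasm stays dark. Keep the oligo, since guide alone relocates only part of the signal.

Support for this comes mostly from two abundant transcripts in human U2OS cells, so compare one, three and six copies in your myoblasts. Look for fading nucleoli and a rising background-subtracted cytoplasmic-to-nuclear ratio, above that of copy-matched non-targeting controls. Then verify overlap with smFISH before filming fusion.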